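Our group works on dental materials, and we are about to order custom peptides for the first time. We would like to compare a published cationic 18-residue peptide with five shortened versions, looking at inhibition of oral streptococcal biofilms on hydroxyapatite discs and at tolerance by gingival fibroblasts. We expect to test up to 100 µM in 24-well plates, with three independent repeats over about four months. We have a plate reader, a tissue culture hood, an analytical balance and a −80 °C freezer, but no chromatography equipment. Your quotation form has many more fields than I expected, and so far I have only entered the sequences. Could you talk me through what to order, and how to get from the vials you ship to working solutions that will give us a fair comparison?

Order 10 mg of each at 95% purity or better, as acetate or hydrochloride because residual TFA can affect fibroblasts. Match the published terminal modifications throughout, and request HPLC, mass confirmation, net peptide content and 1 mg aliquots. Each 1 mL well at 100 µM uses about 0.2 mg, so choose 20 to 25 mg for triplicate dilution series in both assays.

- Store vials at −80 °C, then warm and spin them before opening.
- Dissolve whole vials in sterile water to 2 mM using net peptide content, since powder weight includes salt and water. If cloudy, try a little dilute acetic acid.
- Freeze single-use portions in low-binding tubes and dilute into medium on the day.
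- Compare equal molar concentrations, keeping serum and saliva coating consistent, with vehicle and chlorhexidine controls.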